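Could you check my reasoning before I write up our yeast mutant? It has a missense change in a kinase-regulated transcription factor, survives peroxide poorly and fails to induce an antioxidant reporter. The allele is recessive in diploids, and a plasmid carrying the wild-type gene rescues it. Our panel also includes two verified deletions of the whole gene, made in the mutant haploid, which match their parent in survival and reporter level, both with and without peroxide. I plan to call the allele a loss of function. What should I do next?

Go ahead with that description. I would hesitate if the substitution might be holding the factor in a repressing state, since such alleles can also be recessive and rescuable. In that event, taking the mutant protein away would raise expression. Your deletions have already taken it away, and nothing changed at rest or under stress, so the allele behaves as a null in your assays. Plot wild type, the missense strain and both deletions together, add the rescue, and report that the factor is required for peroxide to induce the reporter.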